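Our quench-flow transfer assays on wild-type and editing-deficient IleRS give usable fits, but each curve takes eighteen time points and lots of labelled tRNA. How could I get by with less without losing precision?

I'd cut to about ten well-placed time points and put less labelled tRNA into each shot. For a single exponential, placement matters more than number, because points near 1/k tell you most about the rate, while extra plateau points add little.

Using your existing estimate of k for each enzyme, try:

- One zero, with the quench added before the reactants meet.
- Seven points at roughly 0.25, 0.5, 0.75, 1, 1.25, 1.5 and 2.5 times 1/k.
- Two plateau points at about 5 and 7 times 1/k, since a poorly defined endpoint spoils the rate.

Test this first by refitting your existing curves with only the nearest ten points and comparing the rates and confidence intervals. Expect some loss of precision if your eighteen were already well placed. You can recover some by fitting replicates globally, with one rate per enzyme and separate amplitudes. Keep extra points wherever you see a lag, a second phase or product loss, particularly for wild type with valine, where editing removes the product.

The remaining savings depend on what is scarce:

- If it is 32P-labelled tRNA, use a trace in unlabelled tRNA at the same total concentration and expose the screen longer. The nuclease P1 and TLC readout gives a ratio of aminoacyl-AMP to total signal, so it needs very little material and tolerates variable recovery.
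- If it is the tRNA itself, lower its concentration while keeping preformed enzyme-adenylate saturating and in at least fivefold excess. The rate should then be independent of tRNA concentration, which you can check with one curve.
- If priming consumes much of it, use the smallest sample loops your instrument supports and run the whole curve from one loading.

Shoot the times in random order and repeat an early shot at the end. With fewer points, decay of the enzyme-adenylate in the syringe is easier to mistake for kinetics.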